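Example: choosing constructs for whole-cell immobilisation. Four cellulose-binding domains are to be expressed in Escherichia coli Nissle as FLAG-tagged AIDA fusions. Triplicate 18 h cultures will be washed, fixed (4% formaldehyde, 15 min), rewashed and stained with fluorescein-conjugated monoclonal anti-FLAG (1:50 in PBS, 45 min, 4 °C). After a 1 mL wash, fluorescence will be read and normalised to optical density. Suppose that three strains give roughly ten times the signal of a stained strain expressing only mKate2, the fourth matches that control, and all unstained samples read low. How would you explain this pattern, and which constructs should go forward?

The three bright strains display their fusions at the surface and should go forward to cellulose-binding tests. The fourth shows no detectable display, perhaps through poor expression, failed export, proteolysis or a hidden tag.

Formaldehyde alone leaves the outer membrane largely impermeable to antibody, so staining reports exposed protein. The unstained samples exclude autofluorescence, and the mKate2 strain measures background antibody retention. Could the antibody be sticking to AIDA or the binding domains? A tenfold signal surviving the wash would require substantial off-target affinity, which is unlikely for an anti-FLAG monoclonal. Even that binding would indicate fusion protein on the surface, so the same three constructs would be chosen.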